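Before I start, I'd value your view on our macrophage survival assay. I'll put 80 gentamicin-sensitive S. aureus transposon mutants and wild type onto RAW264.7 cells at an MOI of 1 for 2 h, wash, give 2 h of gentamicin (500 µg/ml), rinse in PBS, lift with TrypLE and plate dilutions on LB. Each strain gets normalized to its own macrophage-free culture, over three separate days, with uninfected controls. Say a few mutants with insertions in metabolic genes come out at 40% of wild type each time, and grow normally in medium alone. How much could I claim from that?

You could claim that those insertions reproducibly reduce recovery of viable intracellular bacteria about 2.5-fold at four hours, a readout that combines uptake and early survival. Normal growth, per-strain normalization and three concordant days make general sickness or chance unlikely.

Could they just be killing more macrophages and getting exposed to gentamicin? They would have to destroy roughly 60% of the infected cells that wild type leaves intact. Starting at an MOI of 1, with only four hours, I'd expect little killing, and that large an increase from several metabolic mutants is implausible. I'd take them forward as real hits, with complementation to tie each defect to its gene.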